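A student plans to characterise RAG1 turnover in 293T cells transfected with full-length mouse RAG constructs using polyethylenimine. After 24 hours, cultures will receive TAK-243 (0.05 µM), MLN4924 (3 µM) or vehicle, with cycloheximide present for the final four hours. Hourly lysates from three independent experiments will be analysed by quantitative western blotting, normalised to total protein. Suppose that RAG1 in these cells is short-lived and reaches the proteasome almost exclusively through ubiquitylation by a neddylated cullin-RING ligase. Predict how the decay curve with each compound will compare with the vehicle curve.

TAK-243 targets the ubiquitin-activating enzyme and MLN4924 the related NEDD8-activating enzyme, so cross-inhibition is worth considering. In cells, however, 0.05 µM TAK-243 is a low dose that favours its own target, and 3 µM MLN4924 blocks cullin neddylation while largely sparing bulk ubiquitylation. Moreover, the stated pathway needs both enzymes, so any crossover would push in the same direction and leave the prediction unchanged.

**Both compounds should give flatter decay curves than vehicle.** With vehicle, RAG1 will fall quickly once cycloheximide stops its synthesis. MLN4924 leaves the cullin unneddylated and the ligase largely inactive, so most RAG1 should persist through the four hours. TAK-243 restricts the supply of activated ubiquitin to that ligase and will also slow the loss, although stabilisation may be incomplete at this modest dose.

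Treated cultures may start the chase with more RAG1, so each curve should be expressed relative to its own time zero. On a semi-log plot, both inhibitors will give shallower slopes, corresponding to longer half-lives.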